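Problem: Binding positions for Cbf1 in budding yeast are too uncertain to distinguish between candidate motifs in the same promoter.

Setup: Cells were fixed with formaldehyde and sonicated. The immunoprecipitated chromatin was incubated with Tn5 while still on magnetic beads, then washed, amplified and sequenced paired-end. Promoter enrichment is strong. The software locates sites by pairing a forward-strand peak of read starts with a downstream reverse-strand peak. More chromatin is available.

The telling detail is that Tn5 added the adapters on the beads. Peak pairing expects forward 5′ ends left of the crosslink and reverse ends right of it. Tagmentation can put both on either side, probably because Tn5 holds cut pieces together through washing. It can also favor longer fragments, spreading signal over hundreds of bases.

Check: Plot each strand around strong, isolated motifs in 200 bp and 2 kb windows. After subtracting background, divide forward-left plus reverse-right ends by all ends. A value near 0.5 indicates complete mixing, while one near 1 indicates clean separation. Few factors have been examined, so this check matters.

Fix: Repeat the ChIP and ligate adapters to the sonicated ends. More Tn5 or a 9 bp duplication correction will not rescue pairing.

1. Shear consistently short, immunoprecipitate, elute, reverse crosslinks and purify.
2. End-repair, A-tail, ligate with T4 DNA ligase and index by PCR.
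3. Remove dimers, retain short inserts and sequence paired-end.
4. Call sites at (forward mode + reverse mode)/2, leaving motifs unresolved when they are closer together than the error seen across replicates and isolated motifs.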